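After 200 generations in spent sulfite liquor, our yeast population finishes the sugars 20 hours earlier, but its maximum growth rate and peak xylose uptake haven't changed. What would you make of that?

My best bet is that you've selected for a shorter lag. Spent sulfite liquor contains acetic acid, sulfite, phenolics and some furans, and cells that survive the transfer better or detoxify the medium sooner can finish much earlier with the same maximum rates. Serial batch transfer selects strongly for that.

The next possibility is a quicker switch to xylose or a shorter tail. Xylose uptake often stalls or fades after glucose runs out, particularly with acetic acid present, and your population may reach its peak rate sooner or stay near it for longer. If you measured those maximum rates in defined medium, it may also simply be faster in liquor, where tolerance matters.

To tell these apart, run the ancestor and the population in triplicate in the same batch of liquor, with matched pH, precultures and viable inocula. Follow sugars, ethanol and furans, and plate for viability at 0, 4, 8 and 24 hours and near the end. Then slide the sugar curves along the time axis. If a 20 hour shift superimposes them, the gain is at the start, and the counts will distinguish less death from earlier growth. If the gap opens after the hexoses are gone, it's a quicker switch or sustained xylose uptake. Your existing curves may already be enough for this overlay. To check the switch, pitch glucose-grown and xylose-grown cells densely into xylose with acetic acid. An advantage only after glucose points to faster induction, since xylose-grown cells are already induced.

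Grow both cultures for about ten generations without liquor first, because physiological adaptation alone can shorten lag considerably. If the advantage disappears, it was probably conditioning, which you can exploit by propagating in diluted liquor. If it persists, freeze the population and screen 10 to 20 colonies in liquor, ranking them by lag and time to 90% sugar consumption, and checking ethanol yield.

Finishing 20 hours earlier is a useful gain in productivity. If you also want higher maximum rates, transfer during exponential growth, using xylose as the main sugar.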